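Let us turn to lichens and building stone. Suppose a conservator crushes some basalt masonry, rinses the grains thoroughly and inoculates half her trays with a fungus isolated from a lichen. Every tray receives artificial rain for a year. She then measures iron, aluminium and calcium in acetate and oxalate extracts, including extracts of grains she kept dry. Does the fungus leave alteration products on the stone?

Most of you would treat the dry grains as zero. Think about what they have kept, though. They still carry the fractured surfaces and fine particles made by the crusher, while the trays have spent a year losing theirs. That is the likely, though unproven, reason why rinsed fresh basalt can give larger extracts than weathered basalt. Subtract it and you mix a gain of products with a loss of background. Your answer may fall below zero.

Her proper reference is the uninoculated trays, which stood in the same rain. She should extract everything alike, multiply each blank-corrected concentration by extract volume, and divide by sample dry mass. Then she takes the inoculated mean minus the uninoculated mean, using replicate trays for the error.

Notice what she may call this: an effect of the fungus on acetate-extractable or oxalate-extractable metal. The dry grain values go alongside for readers to see. Before saying "alteration products," she needs further evidence, such as visible coatings and extract ratios that the original minerals and glass cannot explain.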